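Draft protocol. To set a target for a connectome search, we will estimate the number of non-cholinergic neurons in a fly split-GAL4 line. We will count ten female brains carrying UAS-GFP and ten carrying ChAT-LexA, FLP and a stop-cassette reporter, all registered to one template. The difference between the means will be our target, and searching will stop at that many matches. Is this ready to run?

Comments. The target describes a group that nobody will observe, obtained by subtracting one genotype's count from another's. Subtraction of that kind presumes that everything removed was in the starting total. Each item that wasn't makes the answer one too small.

Here, any flip-out neurons lying beyond the UAS-GFP pattern would lower the target, and the search could end with real neurons unfound. Such intersections can apparently label many outside cells. The evidence is limited and the cause unknown, so no standard correction exists.

The plan isn't ready, because the difference is not a remainder until nesting is verified. Revise it as follows.

1. Perform ChAT in situ hybridisation in the parent UAS-GFP genotype, since ChAT antibodies label cell bodies poorly.
2. Count GFP-positive, ChAT-negative cells directly in each brain, and use their number and positions to guide the search.
3. Compare the intersection's cell positions and projections with the parent's before using its images to exclude candidates.
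4. Until the direct count is available, record both genotypes' counts with their spread and sample size, and set no stopping number.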